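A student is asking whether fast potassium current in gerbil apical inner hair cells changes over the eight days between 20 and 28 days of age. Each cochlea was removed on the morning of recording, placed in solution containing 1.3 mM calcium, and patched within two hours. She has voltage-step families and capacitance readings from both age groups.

The usual approach is to attribute a difference in current to age, and its flaw appears when the extra days are spent in a dish. Millimolar calcium closes most resting transducer channels, removing a depolarisation that maintains maturity. Cultured gerbil cells stay recordable for at least eight days, yet lose BK current by about day 5 and reacquire the immature rectifier I_K1. Lowering calcium to about 40 µM helps retain BK.

That change needs days of reduced transduction. These cells aged inside the animal and spent at most two hours in the bath, so the ordinary analysis holds.

Each trace is the sum of leak, rapidly opening BK channels and slower channels. After leak subtraction, a sufficiently early reading is therefore mostly BK. Step from −84 mV to about −25 mV, correct for series resistance, and measure at 0.7–1 ms. Since larger cells can carry more current, also divide by capacitance. Average within each animal and compare the two ages. She can interpret a difference as an age effect and keep her present solution.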